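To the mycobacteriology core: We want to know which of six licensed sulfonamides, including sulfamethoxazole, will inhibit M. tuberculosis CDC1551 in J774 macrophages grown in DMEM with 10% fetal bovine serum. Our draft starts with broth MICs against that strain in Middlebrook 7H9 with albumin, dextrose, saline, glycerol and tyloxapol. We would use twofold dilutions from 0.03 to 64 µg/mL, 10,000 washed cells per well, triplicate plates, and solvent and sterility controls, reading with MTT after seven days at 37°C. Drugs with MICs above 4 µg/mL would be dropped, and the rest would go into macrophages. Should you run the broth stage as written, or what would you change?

A broth gate earns its place when there are many compounds, when broth potency predicts intracellular potency, and when the cutoff sits near the highest useful exposure. I want to see how much of that holds for six sulfonamides.

The measurement itself looks sound to me. Sulfonamide MICs suffer from heavy inocula and from antagonists such as para-aminobenzoate in complex media, but this medium is essentially defined and the cells are few and washed. Bacteria can divide a few times on stored folate, yet seven days should let the untreated wells pull clear. Albumin will bind some of these drugs, though serum does that in the macrophage medium too, so I would not remove it. MTT is a reasonable growth readout with the stated controls.

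The cutoff troubles me more. Four µg/mL suits a hunt for potent new leads, whereas sulfamethoxazole circulates at tens of µg/mL on ordinary dosing. An MIC of 8 or 16 would be quite plausible for a useful sulfonamide, and a single dilution of normal assay scatter could decide whether a drug survives. The rule might discard all six without answering the question.

Could I simply raise it? That assumes the broth ranking carries over. Sulfonamides differ in ionisation and lipophilicity, and so in how they reach a phagosome, while host metabolites may change how much folate inhibition the bacterium tolerates. I cannot tell whether those effects will reorder these drugs. With only six, though, filtering saves a few plates at the risk of losing the very compound being sought.

I would run the broth assay as written but remove the 4 µg/mL elimination rule, taking all six drugs into macrophages as dose responses and using the MICs only for interpretation. I would measure J774 viability alongside, so that host cell loss cannot pass for inhibition. Wrongly discarding an active drug is a risk rather than a certainty, but I am fairly sure it outweighs the small saving.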